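When a tool reaches only part of a population, the remainder can keep working unnoticed, and the population gets too little credit. Antibodies that remove most mouse neutrophils barely delay the breakdown of an oxidation-sensitive implant. The cells look dispensable, although the few still arriving may supply all the oxidant needed.

Labels leave remainders too. Early after a heart attack in mice, a fluorescent reporter of fibroblast activation misses most activated cells, probably because it lights up late. Those cells are then wrongly counted as inactive.

**Worked case**

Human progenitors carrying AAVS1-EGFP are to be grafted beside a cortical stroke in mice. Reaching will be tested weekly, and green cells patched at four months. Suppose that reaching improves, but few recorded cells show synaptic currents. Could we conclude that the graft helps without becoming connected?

The inference extends from marked cells to all cells, so any working remainder is overlooked. Dark human neurons would be misclassified like the fibroblasts and, like the neutrophils, might be doing the job. Connectivity could be wrongly dismissed.

Reporters can be silenced as grafted progenitors become neurons, even at AAVS1, plausibly concealing the most mature and connected cells. Report the result as applying to reporter-positive cells only. To go further, count the visible fraction of neurons identified by human nuclear antigen and NeuN. Because darkness does not prove maturity, also patch nonfluorescent cells, fill them with a red dye, and confirm their human origin before judging the graft's connectivity.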